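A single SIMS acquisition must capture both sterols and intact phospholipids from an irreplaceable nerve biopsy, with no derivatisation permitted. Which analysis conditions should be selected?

I would run it frozen-hydrated in positive ion mode with a large water cluster beam, which preserves intact lipids while still detecting underivatised cholesterol.

1. Keep the section unfixed and below about -120 °C, transferring it without air exposure. Warming in vacuum lets cholesterol migrate and mask phospholipids.
2. Use water clusters if available, typically 70 keV and about 3.5 eV per molecule (20,000 molecules). Otherwise, use argon or Ar/CO2 at 20 to 40 keV and about 14 eV per constituent. These are also gentle but lack water's boost to ionisation, so cholesterol may be faint outside myelin.
3. Acquire m/z 100 to 1000 at 5 to 10 µm pixels, with charge compensation, starting near 10¹² ions/cm².

First confirm on animal nerve, with the same beam and dose, that you see both cholesterol (m/z 369.35) and PC 34:1 (760.6, 782.6 or 798.5). Choose Bi3+ only if resolving individual myelin sheaths justifies much weaker intact lipid signals.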